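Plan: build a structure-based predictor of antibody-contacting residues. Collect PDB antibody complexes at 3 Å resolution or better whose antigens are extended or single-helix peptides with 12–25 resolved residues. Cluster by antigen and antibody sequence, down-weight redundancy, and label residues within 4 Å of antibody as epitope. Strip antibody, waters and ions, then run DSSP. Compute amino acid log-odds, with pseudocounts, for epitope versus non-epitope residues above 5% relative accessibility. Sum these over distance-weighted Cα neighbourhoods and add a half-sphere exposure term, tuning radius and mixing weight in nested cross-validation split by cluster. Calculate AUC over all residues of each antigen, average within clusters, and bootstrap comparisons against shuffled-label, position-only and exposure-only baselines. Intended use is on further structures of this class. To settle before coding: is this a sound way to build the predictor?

An AUC rises whenever contacting residues outrank the others, whatever produces the ranking. The first concern is therefore burial. In a folded protein, core residues are easy negatives, and scoring all residues can reward a model merely for finding the surface. These antigens, however, are extended or single-helix peptides of 12–25 residues, with essentially no core once the antibody is removed. Nearly every residue should pass the 5% threshold, so training and evaluation cover almost the same population. The exposure-only baseline measures any remaining advantage.

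Position could also imitate recognition. Contacts often occupy the middle of a resolved peptide, and both neighbourhood sums and half-sphere counts change near the ends. A model with no useful chemical information could consequently beat shuffled labels. It should not reliably beat the position-only and exposure-only baselines, however, and those comparisons are already planned.

Information might leak from the antibody itself. Stripping it before calculating features removes its direct footprint, although the peptide keeps its bound conformation, and binding partly determines which residues are resolved. That would undermine claims about free peptides or whole proteins. The intended inputs are further structures of the same class, which share this selection. Memorisation of related complexes is addressed by clustering on both partners and nesting the tuning within cluster-based splits, with the log-odds learned as part of training.

Finally, short peptides may have few non-contacting residues, making individual AUCs coarse. Any peptide contacted at every residue has no defined AUC, but that would be evident during calculation and would not silently inflate the result. Averaging within clusters and bootstrapping should show whether the remaining data can distinguish the models. Spatial neighbourhoods may add little beyond sequence neighbours, which limits the likely gain without invalidating the test.

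The plan is very likely sound for its stated use, and coding should go ahead as planned. The main remaining risk is modest predictive power, which the proposed comparisons are equipped to reveal.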